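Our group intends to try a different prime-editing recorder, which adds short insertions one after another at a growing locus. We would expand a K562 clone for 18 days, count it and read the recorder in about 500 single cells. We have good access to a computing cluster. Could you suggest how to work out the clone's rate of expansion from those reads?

Provided SciPhy's sequential editing model suits your recorder, start by inferring topology and times together, with an 18-day origin and the sampling fraction estimated. With DNA Typewriter in HEK293T, dating a frozen UPGMA topology in SciPhy more than doubles constant-rate growth, while imposing the counted fraction lowers it. Whether your system behaves likewise is unproven, so compare exp(18r), where r is birth minus death rate, with your count. If the run proves unaffordable, multiply UPGMA branches by 18/root height and fit growth on those times. Report r once it passes that comparison.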